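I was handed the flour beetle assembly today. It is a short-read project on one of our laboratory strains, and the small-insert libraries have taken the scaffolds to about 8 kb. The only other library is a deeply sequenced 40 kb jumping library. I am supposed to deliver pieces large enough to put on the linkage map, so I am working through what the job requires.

Dividing 40 by 8 gives five scaffolds per jump. That is the same geometry as BAC ends on 30 kb scaffolds. I would get interleaved chains counting each other's sequence as empty space, and depth would mostly repeat the same skips. I need links of around 10 kb first.

Another strain's independent assembly could supply them free. Even a patchy one should cross many of my breaks, provided it is collinear. I'll align it, set the identity cutoff from single-copy divergence, and chain hits into unique anchors. Where my scaffolds follow each other on one of its scaffolds, with two pieces of support, I'll take the order, orientation and approximate distance. I won't take bases, since strain differences must stay real. Without such a draft, I'd request mate pairs of about 10 kb.

The jumping library goes in after that, and the map comes last. I'm extrapolating from limited experience in plants, so I'll compare the span with genome size from my original scaffolds plus unassembled reads, and plot marker positions to catch hidden rearrangements.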